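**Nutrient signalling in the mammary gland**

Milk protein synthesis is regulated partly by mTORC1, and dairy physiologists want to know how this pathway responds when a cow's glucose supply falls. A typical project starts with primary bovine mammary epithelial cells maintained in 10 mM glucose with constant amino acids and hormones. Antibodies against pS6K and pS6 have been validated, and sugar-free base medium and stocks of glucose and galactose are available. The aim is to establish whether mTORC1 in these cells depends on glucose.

Lower the glucose and put no other sugar in its place. A series of 10, 5, 2, 1 and 0 mM will help locate any threshold. Substituting galactose seems kinder to the cells, but it may remove the very stress under investigation. If respiration makes up for lost glycolysis, the energy sensor AMPK stays inactive and does not restrain mTORC1.

LPS-activated mouse dendritic cells behave in this way. The evidence consists of qualitative blots from that one system, so pACC, a marker of AMPK activity, must be measured before the same is assumed of mammary cells.

1. Complete any hormonal induction in normal medium. Wash the cells and apply the glucose series, using dialysed serum because ordinary serum carries glucose.
2. Treat a 10 mM glucose culture with 20 nM rapamycin to show what inhibited mTORC1 looks like.
3. Add a separate 10 mM galactose culture to help distinguish energy stress from other needs for glucose. Include a culture with both sugars, which should match glucose alone.
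4. Harvest at about 20 hours as a starting point, and measure viability. Earlier responses need their own time course.
5. Blot pACC, pS6K and pS6 from the same lysates. Include HIF1α if it is detectable, and assess its activity by Phd3 mRNA rather than by its own transcript.
6. Measure metabolic rates in glucose and galactose. Glycolysis equals basal acidification rate minus the rate after 2-deoxyglucose. ATP-linked respiration equals basal oxygen consumption minus consumption after oligomycin.

Reduced pS6K with increased pACC in viable, glucose-poor cultures indicates that mTORC1 responds to the shortage. Preserved pS6K in galactose does not contradict this, particularly if respiration has risen and pACC has not. Loss of HIF1α cannot settle the question, because it can occur while mTORC1 is still active.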